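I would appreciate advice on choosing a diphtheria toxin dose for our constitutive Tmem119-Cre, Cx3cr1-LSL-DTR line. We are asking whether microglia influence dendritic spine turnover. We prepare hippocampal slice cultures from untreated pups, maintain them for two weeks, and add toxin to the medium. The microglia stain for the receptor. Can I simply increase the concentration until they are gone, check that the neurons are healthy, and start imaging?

Yes, that approach suits your experiment. Extra organ sampling is needed when this line receives toxin systemically, because lung interstitial macrophages express both drivers and die at lower doses than microglia. Your tissue first meets toxin in a dish, so there is no lung whose response could affect the spines.

Set up vehicle and a series of concentrations in roughly threefold steps. Spread slices from each pup across conditions, and expose slices from receptor-negative littermates to the same series to reveal nonspecific toxicity. Determine the range in culture, because an injected dose per mouse does not convert into a medium concentration.

Count Iba1-positive cells through the depth of the slice at the times when imaging would begin and end. Check neuronal health with a cell-death stain and dendritic morphology, and examine astrocytes, which may react to dying microglia.

Take the lowest concentration that maintains the depletion you need while leaving control slices healthy. Then go ahead with spine imaging, treating the pup as the biological replicate. Repeat the titration when you change toxin lots.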